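This method obtains coding sequences for phylogenomics or dN/dS analysis from ethanol-preserved spiders. Writing off their RNA as destroyed can mean passing up thousands of usable genes. In cobweb and huntsman spiders stored for years in 95% ethanol at room temperature, extracts that pass quality screening yield roughly 90% of conserved arachnid (BUSCO) genes, possibly counting fragments. They also supply a few thousand single-copy orthologs shared across species, enough for a well-supported phylogeny.

One possible explanation is that dehydration slows RNA breakdown. Alternatively, preservation may be patchy, with screening, amplification and homology searches making up for it. Either way, allow spare specimens for failed extractions, and keep a separate voucher, because extraction consumes the animal.

Before committing a collection, run the workflow below on a few expendable specimens spanning your storage ages alongside a fresh or frozen one of the same species. Record how many pass screening, and compare complete BUSCOs and ortholog counts at equal read depth. If the preserved samples approach the control, the same workflow is the first thing to try on the rest.

Blot one whole spider dry with filter paper and grind it in a 1.5 ml tube over liquid nitrogen. Extract total RNA with 900 µl of TRIzol and 8 µl of glycogen. Inspect extracts by capillary electrophoresis and keep the high-quality ones, judging the whole trace, since a natural break in many arthropods' 28S rRNA distorts integrity scores. Synthesize and amplify cDNA, prepare libraries, select fragments of 500–700 bp and sequence 250 bp paired ends.

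One way to process the reads is to assemble with Trinity or rnaSPAdes, collapse redundancy with CD-HIT at 90% identity, and annotate genes using published spider data. Screen out prey and microbial transcripts. Assign orthologs with HaMStR at an E-value below 1e-20, using OrthoDB and OMA groups. For phylogeny, keep alignments of at least 200 amino acids with at most 50% missing data.

For other spider families, other taxa, 70% ethanol, formalin-fixed tissue or decades-old material, run the same comparison before spending specimens or a sequencing budget. Validate expression measurements against fresh tissue before relying on them. Fresh collection or DNA sequencing is the right choice when preserved samples fail while the control works, and irreplaceable specimens call for a nondestructive method.

By default, when you have spare spiders in 95% ethanol, run the small comparison and, if it succeeds, sequence RNA from the extracts that pass screening.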